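A brain imager naturally assumes that two smoothing filters of equal width smooth equally. But one confined by anatomical boundaries averages fewer image points. If the accuracy score penalises smoothing, it can win by doing less, while anatomy takes the credit.

Likewise, learning researchers score choices of the lower-valued option as exploration. Once rewards reverse, people who cling to their former favourite score highly without exploring more. In both cases, an unintended ingredient of the score produces the winner.

**Exercise**

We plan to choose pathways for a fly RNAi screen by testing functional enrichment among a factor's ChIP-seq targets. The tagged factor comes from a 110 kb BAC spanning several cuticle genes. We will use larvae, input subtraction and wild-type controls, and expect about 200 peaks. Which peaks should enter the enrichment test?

**Solution**

One group of sites differs in a quantity that feeds the score, and may be selected for that alone. Extra DNA copies correspond to lighter smoothing or stronger habit, and peak strength to accuracy or exploration. Probably through copy number, suspect calls can crowd a BAC's whole source interval even after both controls. Cuticle formation could then look enriched and misdirect the screen.

Begin with only the peaks outside the clone's coordinates, and derive the motif from them. Add back an inside peak only with independent evidence, such as a strong match near a distinct summit, checking that equally sized random windows there seldom match. Then assign genes and test enrichment, reporting exclusions and restorations.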